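Seeing bright spots of protein association at nerve terminals, you might conclude that those terminals can release transmitter. You could be quite wrong. Release needs three fusion proteins, and the fluorescence reports only two. Cleave the third and the terminals fall silent while the spots remain, probably as two-protein complexes. The general point is that evidence of partial assembly cannot certify a working machine.

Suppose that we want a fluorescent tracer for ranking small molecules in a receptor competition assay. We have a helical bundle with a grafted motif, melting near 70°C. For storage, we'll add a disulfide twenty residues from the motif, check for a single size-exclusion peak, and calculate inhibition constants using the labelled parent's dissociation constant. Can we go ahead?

Look at why we feel entitled to borrow that constant. The parent is already folded, so we assume there is nothing left to improve. Yet wherever we observe an early stage and infer the last, we overcount what works. Folding is our bright spot, and presenting the motif accurately is our release. If only a small fraction of parent molecules do that, a crosslink has plenty of room to help. The tracer would then be harder to displace than we think, and our compounds would seem weaker than they are.

So hold off. A scaffold-only disulfide this remote can increase affinity by over an order of magnitude, outperforming ones next to the motif, probably because it shifts the helices. The evidence is too limited to predict which site will do so. Sample different locations, including the far ends of the motif-carrying helices. Scout each variant and the parent from 5 nM to 50 µM, refine with twofold dilutions, and use the chosen tracer's own constant.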